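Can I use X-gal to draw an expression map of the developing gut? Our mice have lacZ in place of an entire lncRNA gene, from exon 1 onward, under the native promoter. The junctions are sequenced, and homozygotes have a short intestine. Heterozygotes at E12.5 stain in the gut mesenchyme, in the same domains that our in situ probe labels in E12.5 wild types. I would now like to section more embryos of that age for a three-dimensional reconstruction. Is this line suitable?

Start by checking this exact allele's staining against the endogenous RNA. You have already done that, and the patterns agree at the age you want to map, so go ahead with your line.

The concern with replacements starting in exon 1 is that they can produce a knockout phenotype yet fail to report, even with the promoter intact. The near-complete Hotair replacement behaves this way. Direct evidence is limited to that locus, however, and exon 1 reporters often work. The warning applies to designs that are untested or match a known failure, and yours is neither.

The remaining work is routine.

1. Keep the present insertion point. Starting in exon 2 is a sensible precaution when building a new reporter, but a validated one needs no redesign. Your full deletion also gives you a surer null.

2. Record the sequenced breakpoints with your images. If you cite published pictures of this gene, name the allele behind them, since one paper can describe several.

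3. Treat your existing stain as the pilot, and carry the usual controls into the new work. About five E12.5 heterozygotes make a reasonable first batch. Stain them for up to 24 hours beside wild-type littermates, which show background, and a proven lacZ line, which shows that the reagents work. Leave a place on the scoring sheet for no specific staining.

4. Section the embryos and build the reconstruction from the specific signal. Include a panel of your stage-matched in situ hybridization, because that agreement is what justifies using the reporter. The short intestine belongs with your evidence about gene function.

You can read the blue domains as the expression pattern of this lncRNA in the E12.5 gut.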